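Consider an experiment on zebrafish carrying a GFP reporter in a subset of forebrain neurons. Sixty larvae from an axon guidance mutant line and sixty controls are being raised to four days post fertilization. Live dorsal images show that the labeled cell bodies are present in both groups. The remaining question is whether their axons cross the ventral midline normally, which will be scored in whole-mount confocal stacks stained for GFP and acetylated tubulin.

Each stack records light from antibodies bound within the brain. At this age, the eyes, jaw and gills obstruct lateral and ventral views, so those tissues must go.

If they are removed manually after paraformaldehyde fixation, labor equals specimen number times roughly five minutes, or ten hours here. Escaping that proportionality requires a treatment that acts on every larva simultaneously.

Collagen-rich connective tissue helps hold the body together, whereas the brain's interior contains little collagen. This suggests collagenase. The fixative must then stabilize the brain while leaving its surroundings digestible. Paraformaldehyde cross-links proteins, but trichloroacetic acid (TCA) precipitates them, which probably explains why TCA suits the task. The crucial decision therefore comes at fixation, and the rest follows.

1. To stabilize the brains, fix anesthetized larvae overnight at 4°C in 2% TCA in PBST (PBS supplemented with 1% Triton X-100), then wash repeatedly in PBST.
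2. To weaken the bodies, rock each genotype in 1 mg/mL collagenase in PBS for 10–20 minutes.
3. To protect the brains, wash several times in PBST when breakup begins, or at 20 minutes.
4. Because little force is now required, swirl gently in a dish of PBST and retrieve the brains.
5. Because the tissue is exposed, omit methanol and proteinase K. Block for one hour in PBST with 5% normal goat serum and 2% bovine serum albumin.
6. Because native fluorescence is unreliable after TCA, use anti-GFP alongside anti-acetylated tubulin, both initially at 1:1,000. Wash and add secondaries at 1:500. Each incubation runs overnight at 4°C.
7. To obtain ventral views, mount in PBS within layered electrical tape and roll each brain using the coverslip.

This reasoning does not predict yield or optimal digestion, and neither is established. Compare 10, 15 and 20 minutes on spare controls at room temperature, counting intact brains and confirming continuous commissures. TCA-sensitive antigens and bright-field anatomy still call for paraformaldehyde and dissection.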